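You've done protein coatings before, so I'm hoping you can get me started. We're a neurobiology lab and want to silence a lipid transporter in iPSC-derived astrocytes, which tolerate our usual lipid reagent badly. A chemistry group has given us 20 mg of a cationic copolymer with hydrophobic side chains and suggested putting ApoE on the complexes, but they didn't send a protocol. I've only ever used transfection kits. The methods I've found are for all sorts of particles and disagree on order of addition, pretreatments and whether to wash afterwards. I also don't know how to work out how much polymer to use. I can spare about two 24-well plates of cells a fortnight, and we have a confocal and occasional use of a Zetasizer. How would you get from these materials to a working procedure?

I'd form the complexes first, add ApoE last and skip washing them, which loses material. Leave out the polysorbate 80 (Tween 80) pretreatment used for solid particles, since it can abolish uptake of complexes like yours even when size and charge look normal. Your polymer's hydrophobic side chains should help ApoE bind directly.

1. Ask the chemists about solubility and charge content, then make a 1 mg/mL stock, in RNase-free water if possible.
2. Work by weight. A 500 µL well at 50 nM needs 25 pmol siRNA, about 0.33 µg. Polymer ratios of 2, 5 and 10 therefore need about 0.7, 1.7 and 3.3 µg.
3. Dilute each component in 25 µL of 10 mM HEPES, pH 7.4, add polymer to siRNA, mix promptly and wait 20 minutes.
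4. Add 0.5 µg ApoE3 per well's worth and wait 30 minutes.
5. Before spending cells, check that free siRNA disappears on an agarose gel. On the Zetasizer, aim for under about 200 nm after coating.
6. On plate one, test the three ratios with and without ApoE in duplicate, alongside matching single non-targeting wells, untreated cells and your lipid reagent. Change medium after four hours, then assess survival and mRNA at 48 hours.
7. On plate two, vary ApoE from 0.15 to 1.5 µg at the best ratio.

If cells suffer, halve the dose. If silencing fails, image labelled siRNA: no signal suggests poor uptake, while bright puncta suggest endosomal trapping. Accell siRNA is a good fallback. Keep an ApoE-only control, since ApoE itself alters astrocyte lipid handling.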